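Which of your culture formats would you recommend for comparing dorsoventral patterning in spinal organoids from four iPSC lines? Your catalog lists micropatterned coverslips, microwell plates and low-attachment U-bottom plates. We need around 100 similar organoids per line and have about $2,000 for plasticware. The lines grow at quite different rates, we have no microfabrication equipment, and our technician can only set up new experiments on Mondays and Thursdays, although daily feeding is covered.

I'd choose the low-attachment 96-well U-bottom plates, because counted cells give every line the same starting size and organoids can't fuse. Two plates per line allows for losses, and three runs should cost roughly $500 to $1,000 at typical prices.

Pilot 1,500, 3,000 and 6,000 cells per well in 10 µM Y-27632, then choose numbers that give matching diameters when you add retinoic acid and SAG for patterning. Adjust split ratios so all four lines reach 70 to 80% confluence for the same Monday or Thursday, since separate runs confound line with batch.

Micropatterned coverslips are better for studying a self-organized dorsoventral axis, but are more sensitive to growth and attachment differences. Colonies protrude best when induced before the circles fill, which is hard to time across four lines. Microwells make sense if you later need thousands of organoids.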